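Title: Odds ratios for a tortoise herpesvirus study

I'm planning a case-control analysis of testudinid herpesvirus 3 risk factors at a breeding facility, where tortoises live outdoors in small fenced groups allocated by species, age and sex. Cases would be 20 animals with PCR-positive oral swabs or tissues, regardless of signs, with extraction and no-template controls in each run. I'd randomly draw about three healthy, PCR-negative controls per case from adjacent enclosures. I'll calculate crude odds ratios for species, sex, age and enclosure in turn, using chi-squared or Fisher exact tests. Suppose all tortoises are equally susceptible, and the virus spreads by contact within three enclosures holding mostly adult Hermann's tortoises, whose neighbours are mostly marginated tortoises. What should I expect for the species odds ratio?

Let's draw the three affected enclosures and a ring of neighbours around them. Our cases come from the middle, where most animals are adult Hermann's tortoises. Our controls come from the ring, where most are marginated tortoises. Equal susceptibility would suggest an odds ratio of one only if the species had comparable exposure and our controls represented the population producing the cases.

Here, species determines housing, and housing determines contact with the virus. How large could that distortion be? For illustration, suppose 18 of 20 cases are Hermann's, against 12 of 60 controls. We get (18 × 48)/(2 × 12), or 36, with no biological difference at all. Even a milder split of 15 of 20 against 20 of 60 gives 6. Drawing controls randomly doesn't help, because the pool is already mostly marginated, and clean PCR controls have no bearing on this. Age and sex can pick up the same distortion.

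Could we adjust for enclosure afterwards? We would need cases and controls of both species within the same enclosures, and this design supplies little or none of that overlap. A regression would be unstable or unable to separate the effects. Chi-squared and Fisher tests also treat the 20 cases as independent, although they represent just three clusters of transmission, so the p-value would look far too convincing.

We should therefore expect a crude odds ratio well above one for Hermann's versus marginated tortoises, plausibly in the tens, and infinite if no case is marginated. It would reflect where the virus circulated and where we chose controls. To assess susceptibility, we need to compare species with shared exposure, ideally within affected mixed enclosures. If there are too few such animals, we should report prevalence by enclosure and state that species and housing cannot be separated.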